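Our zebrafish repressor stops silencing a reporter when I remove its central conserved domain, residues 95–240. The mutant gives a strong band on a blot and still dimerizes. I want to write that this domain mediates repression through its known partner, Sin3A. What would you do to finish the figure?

For now, write only that the mutant is inactive. A cut that large can disable a neighboring repression element while sparing expression and dimerization. Make gapless deletions of 10 to 25 residues across the domain and both flanks, and test DNA-targeted fragments lacking the domain. An internal hit supports your assignment. If only a flank is required and it represses alone, credit that flank. Replace each required stretch with unrelated sequence of equal length, since repression that survives suggests a spacer. Consider Sin3A only if its binding site matches the resulting map.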